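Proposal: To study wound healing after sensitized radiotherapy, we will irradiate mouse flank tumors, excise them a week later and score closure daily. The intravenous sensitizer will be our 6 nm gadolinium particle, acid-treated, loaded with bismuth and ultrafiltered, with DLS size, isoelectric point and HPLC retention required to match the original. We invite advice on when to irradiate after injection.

Review: You are reworking a particle that sits at the edge of what kidneys can filter. There, a slight enlargement can mean hours more in circulation. Your treatment may cause one, probably through loss of the smallest particles. If you borrowed the original's timing, metal still passing through the skin could amplify its dose, and you would blame the sensitizer for poor healing caused by the schedule.

Agreement on your three tests does not demonstrate unchanged clearance, and DLS can overlook 1–2 nm. Compare the two particles by Taylor dispersion analysis. Regardless of the outcome, follow both at treatment dose in tumor-bearing mice, at least three per time, at the original interval, 1, 4 and 24 hours and 7 days. Assay both metals in blood, tumor, clearance organs, and the skin and muscle of the future wound. Irradiate once blood, skin and muscle levels have dropped, provided that tumor content is still high.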